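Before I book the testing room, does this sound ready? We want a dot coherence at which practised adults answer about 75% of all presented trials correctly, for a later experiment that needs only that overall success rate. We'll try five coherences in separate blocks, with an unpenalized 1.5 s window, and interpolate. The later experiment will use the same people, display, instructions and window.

Your observers will be working against a limit they know, and that can make people accept thinner evidence as the moments pass. This is probably why motion judgements can drift down to chance by the deadline with hardly any trials missed. The effect isn't found consistently, so anyone predicting late accuracy should check for it in their own data before treating the window as a simple cut.

You, however, need only the total success rate, measured under the very conditions in which you'll use it. Any late guesses are already counted in that total, and how the errors are spread over time can't change it.

Go ahead and book. Divide correct answers by trials presented at each coherence, fit your usual psychometric curve, and take the 75% point.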